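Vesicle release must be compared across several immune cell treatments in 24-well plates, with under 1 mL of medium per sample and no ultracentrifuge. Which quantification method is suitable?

I would use bead-based flow cytometry, capturing vesicles on anti-tetraspanin beads and detecting them with fluorescent antibodies. It works directly on small volumes of medium and gives a good relative comparison on an ordinary cytometer.

Clear the medium at 300 × g for 5 minutes and 2,000 × g for 15 minutes. Incubate 100 to 200 µL with a few thousand capture beads overnight at 4 °C with shaking, wash, and stain for an hour with pooled PE antibodies against CD9, CD63 and CD81. Compare median fluorescence on single beads, using a dilution series of pooled supernatant to confirm linearity. Mixed capture antibodies are safest, since tetraspanins vary with immune cell type and activation.

Use EV-depleted serum or serum-free medium, at least three biological replicates, and isotype bead and cell-free medium controls. Count cells and measure viability at harvest, because proliferation and death can both masquerade as increased release. Normalize to viable cell number.

A tetraspanin or TIM4 capture ELISA is equally reasonable if you prefer a plate reader, although TIM4 needs calcium, so avoid EDTA. Both formats measure marker signal, so confirm key differences by single-vesicle flow cytometry or imaging if you need counts. Nanoparticle tracking is less suitable here because it also counts lipoproteins and aggregates from the medium.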